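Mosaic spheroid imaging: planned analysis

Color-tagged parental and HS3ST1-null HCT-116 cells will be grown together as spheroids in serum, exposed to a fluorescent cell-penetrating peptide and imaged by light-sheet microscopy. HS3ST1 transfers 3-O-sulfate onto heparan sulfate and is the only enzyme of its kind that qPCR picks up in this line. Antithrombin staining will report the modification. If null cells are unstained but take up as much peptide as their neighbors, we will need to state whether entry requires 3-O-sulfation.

HCT-116 cells without HS3ST1 retain most of their measured 3-O-sulfated heparan sulfate even though antithrombin staining falls to background. Equal uptake therefore cannot establish that the modification is dispensable.

We will grow each genotype separately and process it alongside a medium-only blank. After pronase digestion, we will add a recovery standard and purify by anion exchange. Heparinase I and II products will be labeled with 2-aminoacridone and quantified by liquid chromatography-tandem mass spectrometry against carbon-13-labeled standards, including several 3-O-sulfated tetrasaccharides. Given a clean blank and good recovery, we will report loss only of structures that fall.

A collaborator asks, "How much can we trust that measurement, and what if it doesn't come out clean?"

It covers only the structures in our standard panel, and cannot show whether they sit on the surface or carry peptide inward. A positive blank means tracing the source and repeating. Washed or serum-free cells are the first thing to try, though that fix is unproven. If the blank stays positive, we will conclude only that entry does not require HS3ST1's products.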